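Dear colleague,

A rubber hand lies beside a volunteer's real one, and both are stroked with brushes. Soon both feel touched, and both feel owned. Swap in a dummy of the wrong side, and ownership drops while the double touch persists. Average the questionnaire answers, and you may miss the drop altogether. Whenever a score includes something indifferent to the treatment, the interesting part is watered down. That brings me to your plan.

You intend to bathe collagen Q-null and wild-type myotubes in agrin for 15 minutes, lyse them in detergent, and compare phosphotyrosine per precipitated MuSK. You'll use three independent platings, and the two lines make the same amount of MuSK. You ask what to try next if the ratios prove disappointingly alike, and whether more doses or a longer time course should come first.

Either would repeat the same averaging. Your surface MuSK corresponds to the ownership question, and your internal MuSK, which agrin never touches, to the answer that doesn't budge. You also have a complication that the questionnaire lacks, because the mixture itself can differ between groups. Without collagen Q, less MuSK sits on the surface, and what remains appears more strongly activated, though the evidence is still slim. You could abandon a real phenotype because its two halves cancel.

Since rescoring your blot won't separate them, I would next grow companion dishes and give them no agrin, which can drive internalisation. Label them intact with membrane-impermeable biotin, quench, lyse, and collect on streptavidin. Check that no cytosolic protein comes down, and read MuSK against transferrin receptor. For each plating, divide relative phospho/total by relative surface MuSK, with wild type set to one. Then present that result beside the surface level and the uncorrected ratio.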